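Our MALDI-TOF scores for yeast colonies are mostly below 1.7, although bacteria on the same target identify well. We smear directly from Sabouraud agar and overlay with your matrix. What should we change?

Add a formic acid step before the matrix. Yeast cell walls are too tough for matrix alone to release much protein, and your good bacterial scores suggest that the instrument and matrix are fine.

Smear a small amount of a 24 to 48 hour colony as a thin, even film, overlay with 1 µl of 70% formic acid and let it dry completely. Then add 1 µl of HCCA matrix and dry again. Spot each isolate in duplicate, making the second smear with whatever remains on the toothpick, since too much material suppresses the signal. Avoid picking up agar.

For isolates that still score poorly, use a tube extraction. Suspend a few colonies in 300 µl of water, add 900 µl of absolute ethanol and spin for two minutes at about 13,000 g. Remove the supernatant, spin again and pipette off the last drops. Air-dry the pellet thoroughly, because residual ethanol weakens the extraction. Resuspend in 25 to 50 µl of 70% formic acid, wait a few minutes, mix in an equal volume of acetonitrile and spin again. Spot 1 µl of supernatant and overlay with matrix as soon as it dries.

The quickest check is to run a known C. albicans and a few problem isolates by all three methods on one target. If even the extracted control gives few peaks, replace the formic acid and acetonitrile and use a fresh subculture. If spectra are strong but unmatched, check culture purity and that the selected library includes those yeasts. Pure isolates that remain unidentified are best sent for ITS sequencing.

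Yeasts often score a little below bacteria even when well prepared. Many laboratories accept species identifications from 1.7 when duplicates and top matches agree, but validate that cutoff locally before reporting with it.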